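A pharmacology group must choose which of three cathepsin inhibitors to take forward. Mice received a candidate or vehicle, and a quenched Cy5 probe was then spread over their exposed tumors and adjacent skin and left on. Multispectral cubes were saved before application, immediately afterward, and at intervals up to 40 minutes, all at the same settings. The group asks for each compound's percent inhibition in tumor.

Percent inhibition depends on a ratio of activation signals, so begin with what produces the light. Activated probe, incompletely quenched intact probe, tissue and stage contribute additively:

I(λ,t) = a(t)·A(λ) + u(t)·U(λ) + b(t)·T(λ) + s(t)·S(λ).

If U is omitted, the fitted dye weight becomes roughly a + k·u, where k describes how much intact glow is misassigned. Even complete inhibition then leaves apparent activity. Subtracting the first frame leaves an error of k·[u(t) − u(0)], which changes with pooling, drainage and consumption and could reorder close candidates.

Therefore, estimate u explicitly. Take T and S from the pre-probe cubes, U from skin immediately after application, and A from vehicle tumor at peak activation. Remove the matching autofluorescence from U and A, then fit all cubes with nonnegative weights.

At a common time, let R be the summed tumor a minus its pre-probe value, divided by treated area and by volume if that varied. Then:

Inhibition = 100 × (1 − mean R for drug / mean R for vehicle).

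This requires peak-normalized A and U to differ beyond replicate variation, which is not established for most probes. If they do not, use one dye spectrum with baseline subtraction. Otherwise, rank with and without U to see whether the choice changes.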